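Biology's off switches are often dimmers, and what they leave running can mislead us.

In isolated retina, a drug mixture meant to silence input from rods and cones can let some darkness signals through, probably because certain receptors escape full blockade. The remaining response is easily attributed to a separate light-sensing system.

In bacteria, a mutation meant to stop RNA polymerase sensing a stress molecule at one site only modestly reduces survival after DNA damage. A more thorough mutation reduces it far more, so the first may leave some binding. Either way, a partial shutdown can send researchers hunting for other explanations.

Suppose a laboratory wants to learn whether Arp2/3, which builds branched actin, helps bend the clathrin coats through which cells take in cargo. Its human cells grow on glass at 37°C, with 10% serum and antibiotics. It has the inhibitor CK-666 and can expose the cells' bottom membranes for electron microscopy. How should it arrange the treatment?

Once again, the inference rests on how complete the shutdown is. CK-666 takes the place of the mixture or the mutation, and coats bent by leftover actin would be the response credited to something else. Arp2/3 would be underrated.

The fix here needs no second drug or new mutant. It comes from a particular observation: branched actin stays abundant under CK-666 in 2–10% serum, but is sparse in 0.1%. Why remains unsettled.

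The laboratory should therefore give its cells about 18 hours in 0.1% serum, followed by four hours of 200 µM inhibitor at that serum level. Controls need the same starvation with solvent alone, since hungry cells have somewhat more flat coats anyway. Before judging curvature, someone should count the coats touching branched actin in the micrographs, confirming that controls retain the networks and most treated coats have lost them.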